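A biochemist would naturally assume that a ribosomal protein stays with its subunit when EDTA splits the ribosome. But withdrawing magnesium also slackens the RNA scaffold, and some proteins fall off. Blotting for one of these misses a subunit that is really there.

Likewise, a protease used to harvest cells growing out of heart tissue probably removes the dish's adhesive coating too. Without serum to replace it, later harvests can dwindle, and productive tissue looks spent. Each treatment reaches past its target.

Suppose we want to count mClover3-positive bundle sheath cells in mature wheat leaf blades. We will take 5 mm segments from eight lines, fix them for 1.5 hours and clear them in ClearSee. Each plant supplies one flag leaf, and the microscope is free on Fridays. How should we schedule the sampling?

Any schedule assumes that the signal outlasts a harsh soak, yet such steps can remove fragile components along with the intended ones.

| Role | Ribosomes | Heart tissue | Wheat |
|---|---|---|---|
| Treatment | EDTA | Protease | Clearing |
| At risk | Marker protein | Coating | Fluorescence |
| False reading | No subunit | No more cells | Few positives |

A coating can be reapplied, but a reporter needs protecting beforehand. In rice, the fixation required depends on the protein: 1.5 hours serves tdTomato, whereas mClover3 needs surface scraping and three hours under cycled vacuum. For wheat, undercounting is only a suspicion.

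Schedule a pilot before cutting any flag leaves. Divide a spare positive leaf between live scraped imaging, the planned preparation, and scraping plus three hours in 4% formaldehyde under cycled vacuum. Allow up to four weeks for clearing, compare at matched settings and depth, and book the main harvest once a preparation retains the dim cells.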